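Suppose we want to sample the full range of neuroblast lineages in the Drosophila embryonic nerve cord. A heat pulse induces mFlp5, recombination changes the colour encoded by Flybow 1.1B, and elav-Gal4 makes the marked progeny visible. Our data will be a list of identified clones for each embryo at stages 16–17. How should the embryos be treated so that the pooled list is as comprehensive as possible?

Shock one cohort at stages 5–8 and a separate one at stage 11. The reasoning starts from how a clone enters the list.

A colour switch passes only to the switched cell's descendants. A clone therefore contains nothing born before the switch, and a lineage's expected count is the number of embryos multiplied by its yield per embryo at that shock time.

With early heat, that yield is very low for six late-delaminating neuroblasts: NB2-4, NB3-3, NB4-3, NB4-4, NB5-4 and NB6-4. Adding embryos is thus inefficient, whereas stage 11 heat raises the yield itself.

If switching occurs only after delamination, often following one division, we would expect both this shortage and the usual absence of first-born cells from early lineages. Both occur, but they don't prove the premise, since delayed flipase activity favouring dividing cells might also produce them. Later heat does not recover those first-born cells.

Either account leads to the same design. Take two one-hour collections, age them another 2.5 and 6 hours respectively at 25°C, shock each once at 37°C for 28 minutes, and pool the identified lineages.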